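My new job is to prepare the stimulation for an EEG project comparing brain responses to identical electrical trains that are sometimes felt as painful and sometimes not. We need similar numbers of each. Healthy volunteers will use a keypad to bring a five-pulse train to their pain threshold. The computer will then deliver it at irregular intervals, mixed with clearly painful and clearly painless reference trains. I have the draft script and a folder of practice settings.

What catches my eye is that volunteers hold the keypad during calibration but have no control during recording. Imposed trains probably hurt more, and the painful references may sensitize people. A few rating points of overshoot could leave me with very few painless epochs.

I will use a scale from −50 to +50, with pain threshold at zero, and have people set five pulses to −5 or lower while wearing the cap. At that current, the references get one and seven pulses, and the test train gets three at most. Even that may hurt on most trials, so the essential step is piloting the real sequence and counting ratings above zero. If they are well over half, I will try two pulses or −10, then pilot again, lengthening the painful reference if it stops hurting.

Recalibrating between blocks follows drift but leaves the bias in place. I will log current, mean rating and proportion painful, and suspect overcorrection if current and ratings rise together. The further reductions are untested, and transfer to EEG work needs checking here.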